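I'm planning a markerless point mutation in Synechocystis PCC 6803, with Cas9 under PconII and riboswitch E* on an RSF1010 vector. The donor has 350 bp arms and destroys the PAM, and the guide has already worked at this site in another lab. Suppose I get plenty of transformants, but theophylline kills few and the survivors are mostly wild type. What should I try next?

Best answer: The usual suspect is a bad guide, but yours has a record at this very site.

Look instead at a design that limits a harmful protein at its source, and then needs it in quantity. Limiting production makes a construct easy to carry, but also caps what induction can deliver. With many targets per cell, that cap can be below what the job takes.

Synechocystis has around twenty chromosomes to cut, and PconII constructs edit it badly, probably for this reason. Escape mutations can also reduce killing, so test three independent transformants. If they all behave alike, screening more colonies or redesigning the donor is likely to waste your time.

Replace the expression cassette with one that is strong when induced and tight otherwise: Ptrc, its 5′ UTR, the constant region, riboswitch B, then untagged Cas9. Take promoter and leader together. Don't carry E* over by default, because it leaks more than B, and don't pick C for its low output, because it leaks too. Select without inducer, then use 0.25 mM theophylline, aiming for heavy killing with edited survivors at 10–14 days. While recloning, insert PnrsB driving LVA-tagged MazF. These vectors persist without selection, and this lets you cure yours on nickel.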